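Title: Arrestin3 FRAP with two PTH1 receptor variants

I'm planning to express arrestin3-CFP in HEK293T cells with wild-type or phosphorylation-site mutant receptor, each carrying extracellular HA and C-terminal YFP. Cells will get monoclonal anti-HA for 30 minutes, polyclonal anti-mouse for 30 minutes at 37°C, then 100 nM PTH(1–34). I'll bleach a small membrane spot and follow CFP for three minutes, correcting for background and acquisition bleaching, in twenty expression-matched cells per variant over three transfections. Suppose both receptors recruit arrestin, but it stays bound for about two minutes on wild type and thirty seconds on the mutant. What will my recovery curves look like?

Your bleached arrestin has to leave its receptor before a fluorescent molecule can replace it. Free arrestin crosses a small spot within roughly a second or a few seconds, so provided the bleach spares most of the cytosolic pool, dissociation should set the slower recovery rate.

The competing route is for intact receptor–arrestin complexes to diffuse in sideways. A freely mobile receptor could refill the spot in seconds to tens of seconds and obscure your difference. However, a monoclonal followed by a polyclonal secondary builds large, poorly mobile clusters, and both variants carry the same extracellular tag. A substantial fraction would have to escape cross-linking to distort the curves, and escape would have to differ between variants to invent a difference. Neither is likely, and bleaching receptor YFP lets you see directly how much moves.

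Complexes could also leave by endocytosis, lowering the late signal. This would need to remove a sizeable share within your three-minute recording. For extensively cross-linked receptors in a patch that remains visibly at the membrane, I would expect only a modest effect.

You should see a small, rapid jump from free cytosolic arrestin, followed by clearly faster recovery on the mutant. Taking your times as mean residence times, the bound component will have a half-time of about 21 seconds for the mutant and 83 seconds for wild type. Recovery will be about 86% versus 39% at one minute, and essentially complete versus 78% at three minutes. Wild type will still be rising, so don't interpret its shortfall as an immobile fraction.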